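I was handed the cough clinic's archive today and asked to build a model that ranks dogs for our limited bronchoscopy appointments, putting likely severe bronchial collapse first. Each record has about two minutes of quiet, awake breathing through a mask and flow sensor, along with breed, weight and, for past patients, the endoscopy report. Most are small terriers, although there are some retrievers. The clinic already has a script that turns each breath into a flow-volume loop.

The ranking depends most on what I feed it, and those loops are a poor starting point. A severely affected dog may push out most of its breath at once, probably with its abdomen, and spend the remaining time exhaling very slowly. On a volume axis, that long stretch shrinks into a corner, and a scooping score can look healthy. I need features measured against time.

First I will pick five to ten steady breaths per dog. I will check the zero-flow baseline, since a small offset accumulates over a long tail. Each expiration must run to the next sustained inspiration, or a noisy zero crossing could chop off the very thing I want.

Next I will plot flow against time and draw a line at 25% of peak expiratory flow. The interval from the drop below that line after the peak to the end of expiration, divided by total expiratory time (Te), is my low-flow fraction.

Then I will plot the volume still to be exhaled, V(t), looking for an exponential-looking fall, and compute 100 × ∫V(t)dt / (tidal volume × Te) over expiration. Constant flow gives 50%, and early emptying pulls it down. For support I will add peak expiratory flow divided by peak inspiratory flow, which should rise here, although classic obstruction would suggest otherwise.

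Each dog's medians become the inputs. My starting rule will flag a fraction above 0.14 or an area of 31% or less. I will inspect borderline or conflicting traces, confirm that tails repeat, and rule out mask leaks and resting pauses. The loops stay as secondary plots because bronchitis can scoop them.

Those cutoffs have thin support. Their accuracy is unknown for our retrievers, for milder disease and against other causes of cough, so I must validate them against blinded bronchoscopy. A low rank must never be read as excluding collapse.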